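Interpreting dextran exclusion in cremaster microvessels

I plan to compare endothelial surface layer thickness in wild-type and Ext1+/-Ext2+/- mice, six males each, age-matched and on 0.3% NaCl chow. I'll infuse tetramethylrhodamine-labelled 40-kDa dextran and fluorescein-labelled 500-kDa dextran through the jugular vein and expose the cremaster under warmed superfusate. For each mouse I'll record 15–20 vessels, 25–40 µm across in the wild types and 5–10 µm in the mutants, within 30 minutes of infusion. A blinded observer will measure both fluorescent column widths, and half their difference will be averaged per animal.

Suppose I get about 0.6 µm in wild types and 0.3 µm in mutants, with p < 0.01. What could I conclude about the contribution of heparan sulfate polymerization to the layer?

Let's follow the dextrans from the jugular vein to the final number. Both mix into plasma, but the 40-kDa tracer is partly filtered by the kidney and leaks into tissue, while the 500-kDa tracer mostly stays in circulation. Leakage would blur or widen the small tracer's column and inflate our estimate. Recording within 30 minutes limits this, and leakier mutant vessels would tend to give an apparently thicker layer, so that is an unlikely explanation for our result.

Next the tracers reach the wall, where the small one enters the surface layer and the large one is mostly left outside. Here our groups part ways, because we are sampling arterioles or venules in wild types and capillary-sized vessels in mutants. These differ in shear, endothelial phenotype and deformation of the layer by passing red cells. Layer thickness varies along the vascular tree and tends to be greater in larger vessels. To explain our entire result, size need only contribute 0.3 µm across a roughly fourfold difference in diameter, which is quite plausible in normal mice.

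Then fluorescence becomes an edge in an image. Our difference is comparable to the optical resolution, and the apparent edge depends on curvature, out-of-focus light and absorption by blood. Those errors need not match between a 7 µm and a 30 µm vessel. Finally, averaging per animal discards the diameter information while keeping its bias. We can't adjust for it afterwards, because the ranges don't overlap.

So we could conclude only that small mutant vessels show a narrower exclusion zone than large wild-type vessels. Even at p < 0.01, we couldn't attribute that to heparan sulfate polymerization, since identical genotypes might give the same result. We should record the same vessel types and diameter ranges in both groups, at matched times after infusion, and compare genotypes within each range.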